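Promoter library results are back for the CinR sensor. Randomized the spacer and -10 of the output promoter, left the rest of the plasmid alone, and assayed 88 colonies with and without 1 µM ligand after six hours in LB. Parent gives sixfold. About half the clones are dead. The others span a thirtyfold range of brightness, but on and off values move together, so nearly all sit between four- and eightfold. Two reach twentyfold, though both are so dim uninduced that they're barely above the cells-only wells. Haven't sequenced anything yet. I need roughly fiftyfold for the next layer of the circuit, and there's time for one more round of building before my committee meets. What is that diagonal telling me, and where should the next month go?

The diagonal says you changed promoter strength without changing regulation. Leak and induced output run through the same core promoter, so they scale together. I'd spend the month on CinR expression, most likely turning it well down. Excess LuxR-type receptor can activate without ligand and even depress induced output, though too little limits induction. The twentyfold clones are probably artefacts of dividing by nearly zero.

1. This week, retest those two and the parent in replicate, by flow cytometry or in M9, and sequence them. Titrate ligand to 10 µM in case 1 µM isn't saturating, and try a longer induction.
2. Alongside that, measure the parent without functional cinR, since excess CinR is still only a guess. If the leak falls, you need less CinR. If it stays, the promoter is firing on its own, so favour more CinR with a weaker core, and add an upstream terminator to exclude read-through.
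3. In weeks two and three, build about six cinR promoter or RBS strengths, each with the parent and two moderately dim output promoters. If cinR is strongly expressed on a high-copy plasmid, include B0033 (nominally 1% of B0034) and something weaker still, such as B0033 with an inefficient start codon. Include the Marionette Cin sensor, already evolved for high dynamic range, as your fallback, and order it now.
4. Use week four for replicated dose responses, choosing clones whose absolute off and on levels suit the next layer. Less CinR will probably raise the EC50, so keep your working dose ten to twenty times above it.

Don't spend the round on weaker reporter RBSs or degradation tags, which mostly slide you along the same diagonal.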